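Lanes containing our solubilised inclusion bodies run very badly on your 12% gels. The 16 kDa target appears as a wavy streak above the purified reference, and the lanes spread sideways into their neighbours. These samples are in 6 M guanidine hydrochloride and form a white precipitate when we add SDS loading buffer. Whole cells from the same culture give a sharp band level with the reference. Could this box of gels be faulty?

The gels are almost certainly fine, since your whole cell sample runs sharply. The cause is guanidine, which forms that white precipitate with SDS, while the high salt distorts the bands and spreads the lanes.

Remove it by ethanol precipitation. Add 225 µL of cold absolute ethanol to 25 µL of sample, leave at minus 20 °C for at least 15 minutes, and spin at top speed in a microfuge for 10 minutes. Wash the pellet with cold 90% ethanol, spin again, air dry briefly and heat in 1X loading buffer. If it still turns cloudy, add a second wash next time. Precipitation with 10% TCA also works if you dilute the sample tenfold first and wash the pellet well with cold ethanol.

For concentrated samples, it is quicker to dilute at least thirtyfold into 8 M urea and add loading buffer without boiling, which avoids carbamylation. If you only want to check the inclusion bodies, dissolve a little washed pellet directly in SDS buffer before adding guanidine.

Run a cleaned sample beside the reference on a gel from the same box, leaving untreated samples off because they disturb their neighbours. The bands should now be level. A 15% gel will also give better resolution at 16 kDa.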